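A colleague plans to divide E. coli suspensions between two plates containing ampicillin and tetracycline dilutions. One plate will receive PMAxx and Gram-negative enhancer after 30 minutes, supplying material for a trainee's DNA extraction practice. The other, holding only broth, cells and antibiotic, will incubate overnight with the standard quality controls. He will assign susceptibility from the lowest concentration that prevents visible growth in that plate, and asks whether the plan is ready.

A hurried review would reject sound susceptibility results simply because ampicillin and enhancer appear in the same plan. That combination matters when the call comes from DNA amplification after PMAxx treatment. In such an assay, enhancer can erase the signal of resistant E. coli exposed to ampicillin, while dye alone can leave tetracycline-susceptible cells looking resistant. One would then reserve enhancer for tetracycline and run drug-exposed strains of both phenotypes, since live and heat-killed controls overlook those failures.

Here, however, every call comes from growth in the overnight plate. Its cells never meet dye or enhancer, so neither reagent can influence which wells turn cloudy. Whatever happens to the trainee's DNA has no bearing on the minimum inhibitory concentrations.

He should check the growth, sterility and reference strain wells as usual, read the lowest concentration that inhibits visible growth, and apply the laboratory's current breakpoints. The plan is approved as written.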